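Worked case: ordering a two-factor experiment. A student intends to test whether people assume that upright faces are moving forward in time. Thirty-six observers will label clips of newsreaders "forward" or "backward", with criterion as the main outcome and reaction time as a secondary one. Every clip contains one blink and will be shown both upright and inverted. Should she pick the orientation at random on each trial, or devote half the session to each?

Blinks make playback direction easier to see, but they cannot favour either orientation when every clip has one.

Consider instead how the two factors relate. One is to be judged as natural or unnatural, and the other, which is far more visible, also has a natural and an unnatural level. When both vary together in a sequence, observers may partly answer the wrong question. Frequent changes in the visible factor probably also draw attention from the task. Randomisation cannot average away an influence that the random sequence itself creates.

In this experiment, "the right way up" would be partly reported as "the right way in time". The upright criterion would move towards "forward", exactly as the student's hypothesis predicts, and slower inverted responses would seem to corroborate it. She could obtain her result even if the hypothesis were false.

She should choose the second design, because interleaving orientations can by itself yield criterion and reaction-time differences. On the limited evidence available, blocking leaves little of either and preserves the upright advantage in sensitivity. Eighteen observers begin with upright faces and eighteen with inverted, changing over at a break. Playback direction stays random and equally divided within blocks. For each observer and orientation she calculates c = −[z(H) + z(F)]/2, where H and F are the proportions of "forward" answers to forward and backward clips, and z is the inverse cumulative normal. Her hypothesis requires upright c to be negative and, if the assumption is special to upright faces, lower than inverted c.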